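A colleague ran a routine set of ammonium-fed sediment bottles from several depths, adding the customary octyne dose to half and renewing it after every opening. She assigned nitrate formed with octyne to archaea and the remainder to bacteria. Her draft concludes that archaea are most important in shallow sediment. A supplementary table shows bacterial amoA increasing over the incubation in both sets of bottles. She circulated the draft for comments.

The bacterial amoA increase in the octyne bottles is the detail that matters. If these organisms grow only by oxidizing ammonia, they were nitrifying in the treatment meant to silence them. Renewing the dose did not ensure inhibition, and the draft's archaeal rates therefore contain bacterial activity.

The depth conclusion is also unsupported as it stands. Bacteria escaping more readily in shallow sediment would give this trend even if archaea contributed almost nothing anywhere. A single correction applied to all depths would leave that problem in place.

She should reanalyze each depth with a model in which both groups oxidize ammonium and grow in proportion to what they oxidize, less decay. Nitrate and amoA counts from both treatments should be fitted together, with the fraction of bacterial activity surviving octyne as a free parameter. Integrating the uninhibited rates then gives the shares, provided the fit is good. A repeat with several doses, acetylene and no-ammonium bottles would constrain them better. For now, the figure should read "octyne-resistant nitrification," with a caption acknowledging bacterial activity.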